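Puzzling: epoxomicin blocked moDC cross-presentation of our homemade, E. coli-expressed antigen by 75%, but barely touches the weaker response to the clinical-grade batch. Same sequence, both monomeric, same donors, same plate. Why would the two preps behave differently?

My bet is endotoxin or another bacterial contaminant in the homemade prep. TLR4 signalling during uptake can make cross-presentation of the same antigen stronger and proteasome-dependent, so the clinical batch may be showing what the protein does unaided. Compare the absolute responses: if the 25% that survives epoxomicin roughly matches the clinical signal, you may have a shared resistant route with a cytosolic component added on top.

The quickest test is to spike the clinical batch with LPS at 1, 10 and 100 ng/ml and run it beside both original preps, with and without epoxomicin. Add LPS and antigen together, since overnight prestimulation can reduce uptake. Titrate the antigen and include a subsaturating minimal peptide control, since a response near background can look resistant. Stain for the restricting HLA allele too, as peptide controls can miss its loss. If LPS reproduces the pattern, measure your prep's endotoxin, remove it with Triton X-114 phase separation or a resin, and confirm that it no longer induces DC IL-6. Polymyxin B alone would miss lipoproteins.

Next I'd suspect peptide fragments in the clinical batch, which could load HLA directly and be missed by a monomer check. Pulse prefixed DCs with each prep. A response points to extracellular loading, and repurifying by size exclusion should remove the fragments.

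If both tests are negative, check the clinical batch's expression host and excipients, since glycosylation or formulation can change uptake and routing. Exchange both into the same buffer, and try mannan blockade if the clinical protein is glycosylated.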